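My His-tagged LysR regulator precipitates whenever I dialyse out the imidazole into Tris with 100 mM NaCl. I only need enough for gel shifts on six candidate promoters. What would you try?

I would keep the salt high and skip the dialysis. LysR regulators often precipitate at low ionic strength, and 100 mM NaCl is the likeliest culprit. Pass the fresh eluate through a desalting column into 20 mM Tris at pH 8, 500 mM NaCl, 10% glycerol, 1 mM DTT and 0.5 mM EDTA. Adjust the pH if it is within about a unit of the calculated pI.

Gel shifts need very little protein, so the storage salt mostly dilutes away. For a 35 kDa subunit, 0.2 mg/mL is nearly 6 µM, and 1 µL in a 20 µL reaction gives almost 300 nM protein with only 25 mM added NaCl. Keep the stock below about 1 mg/mL, since high concentration is the next likeliest cause. Leached nickel can also aggregate His-tagged proteins, so add 1 mM EDTA to the fractions as they come off.

If it still clouds, exchange small aliquots into high-salt buffer alone, with 150 mM imidazole, or with 50 mM each of arginine and glutamate. Leave them overnight in the cold, spin hard and compare the supernatants by SDS-PAGE. If imidazole is what keeps it soluble, leave it in, as gel shifts usually tolerate the diluted amount. You could even try freshly spun eluate today.

For binding, start with about 5 to 500 nM protein in Tris with 50 mM KCl, 5% glycerol, 0.1 mg/mL BSA and a little poly(dI-dC), matching the storage buffer volume in every lane. Incubate for 20 minutes and run a cold 5 or 6% native gel. Include an unrelated fragment and the regulator's own promoter, which is a likely positive control because most LysR proteins autoregulate and bind without their effector. Snap-freeze the remaining protein in single-use aliquots.

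Should none of that give active protein, make an MBP fusion and leave the tag on for the shifts.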